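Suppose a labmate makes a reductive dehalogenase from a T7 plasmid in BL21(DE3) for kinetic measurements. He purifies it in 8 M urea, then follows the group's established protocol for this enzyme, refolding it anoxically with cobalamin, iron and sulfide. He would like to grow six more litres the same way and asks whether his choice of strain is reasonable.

His choice is sound. Stock BL21(DE3) can be a poor source when a dehalogenase has to leave the cell already active, and for that purpose the starting point would be pTrcHisA in DH5α with pRSFDuet-BtuCEDFB. Here, though, the protein is completely unfolded in urea and gets its fold and cofactors in vitro. The cells contribute only the polypeptide, so what counts is how much they make, and T7 expression in BL21(DE3) suits that job. He should grow the six litres and refold as usual.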